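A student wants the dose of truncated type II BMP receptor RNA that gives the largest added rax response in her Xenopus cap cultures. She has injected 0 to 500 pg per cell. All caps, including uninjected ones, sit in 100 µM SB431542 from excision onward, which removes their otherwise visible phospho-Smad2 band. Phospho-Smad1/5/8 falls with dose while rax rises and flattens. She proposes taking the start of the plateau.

Write the response as R = f(B, S), where B is BMP activity and S is Smad2 activity. Each is a phospho-Smad/loading ratio divided by that of untreated caps. A small dose increase gives:

ΔR ≈ (∂f/∂B)ΔB + (∂f/∂S)ΔS.

Crediting the change to BMP requires the second term to vanish. In plain medium it may not, because the receptor can suppress Smad2 while much BMP activity remains, and the double loss promotes retina. One would then measure both activities and allow only doses with unchanged S, of which there may be none.

Here SB431542 has already brought S to its floor in every group. Thus ΔS ≈ 0, and her reading holds. She should take the lowest healthy dose on the plateau and report the effect of BMP inhibition in Smad2-inhibited caps.

Because findings differ across labs, she should confirm the curve in fresh clutches. Nor is f universal. Sustained dual blockade can repress eye-field genes in adherent human embryonic stem cells, so other systems require cultures with and without Activin/Nodal inhibition.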